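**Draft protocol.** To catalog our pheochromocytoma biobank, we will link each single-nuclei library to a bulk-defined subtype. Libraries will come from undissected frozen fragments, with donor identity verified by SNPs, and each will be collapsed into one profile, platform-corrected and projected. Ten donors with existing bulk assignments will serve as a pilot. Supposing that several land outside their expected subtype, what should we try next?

**Comments.** A sample swap would be most people's first guess, but the SNP verification covers that.

Look instead at the collapse, which rebuilds a specimen from whichever parts were captured. Parts that are easily collected, or locally plentiful, get more weight than they had in the original measurement. A correction shared by all samples cannot undo an imbalance peculiar to each.

An undissected fragment may yield many cortical or stromal nuclei. Their excess could probably carry a profile toward references containing those tissues, leaving a sound library cataloged wrongly or discarded.

Try neoplastic-only profiles next, and make them the default even against this bulk reference. Findings elsewhere are inconsistent, so let the pilot test the change.

1. Select neoplastic nuclei using markers and inferred chromosomal gains and losses. Drop cortical, stromal, immune and sustentacular nuclei.
2. Add up the remaining raw counts by tumor, then redo normalization and platform correction.
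3. Compare both constructions across all ten donors. If admixture is responsible, the strays should move toward their bulk partners.
4. Where few nuclei remain, resample them, and catalog unstable calls as unassigned.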